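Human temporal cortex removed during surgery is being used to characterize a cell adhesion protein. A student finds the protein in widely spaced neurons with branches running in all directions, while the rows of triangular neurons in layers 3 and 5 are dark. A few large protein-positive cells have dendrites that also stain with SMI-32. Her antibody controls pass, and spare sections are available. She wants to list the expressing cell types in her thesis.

The plainly pyramidal neurons are dark, while the protein-positive population is scattered and multipolar. That pattern should guide all three answers.

Question 1. May she list the large cells as putatively pyramidal?

Answer. She may not yet, because the overall pattern suggests they could be large members of the same multipolar population. SMI-32 stains the dendrites of some such neurons, which are probably interneurons. Although they are a minority of SMI-32-positive cells, they could be all of those that carry an interneuron protein. Bigness adds little, as SMI-32 stains larger cells more strongly, and controls cannot flag authentic binding. For now, they are large SMI-32-positive neurons of undetermined type.

Question 2. What should she do to identify them?

Answer. Shape and a second principal-cell marker matter most. She should collect confocal stacks and link each double-stained dendrite to its soma. A pyramidal body with one dominant apical dendrite oriented toward the pia counts as pyramidal shape. Several roughly equal radiating dendrites count as multipolar, and a process without a soma counts as neither.

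She should then label spare sections from that area for the protein and neurogranin or CaMKIIα, expecting overlap if pyramidal cells really express it. The protein's antibody and staining conditions should stay the same. If antibody hosts force a change, she must show that the large cells still stain, or lost sensitivity could pass for absent overlap. Lastly, she should test GAD67 and a subtype marker such as parvalbumin, ideally in cells also stained with SMI-32.

Question 3. What can the thesis then claim?

Answer. Pyramidal shape plus marker overlap justifies "pyramidal." Multipolar shape without overlap justifies "multipolar neurons, probably interneurons." Mixed findings are unresolved. "GABAergic" demands direct labeling, although an interneuron can lack visible somatic GAD67. The concern comes from limited, qualitative macaque evidence, so her own checks must decide the matter for human cortex and this protein.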